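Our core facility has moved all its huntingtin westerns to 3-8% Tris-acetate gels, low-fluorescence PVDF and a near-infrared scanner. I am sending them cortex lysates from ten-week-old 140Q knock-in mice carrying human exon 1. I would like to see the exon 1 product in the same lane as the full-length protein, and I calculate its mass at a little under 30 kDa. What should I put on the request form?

Request nitrocellulose, because the fragment can be lost from PVDF. Specify mEM48, titrated from 1:50, to reveal soluble and aggregated forms; the polyglutamine antibody 1C2 may leave the endogenous fragment undetected. Have the whole lane transferred and scanned, including the stacking region. Your band may sit near 100 kDa on Tris-acetate, compared with about 50 kDa on Tris-glycine gradients, so calculated mass will mislead you. Locate it with exon 1 transgenic lysate of matching repeat length. Labs do not all agree on these conditions, so pilot that control beside knock-in and wild-type lysates.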